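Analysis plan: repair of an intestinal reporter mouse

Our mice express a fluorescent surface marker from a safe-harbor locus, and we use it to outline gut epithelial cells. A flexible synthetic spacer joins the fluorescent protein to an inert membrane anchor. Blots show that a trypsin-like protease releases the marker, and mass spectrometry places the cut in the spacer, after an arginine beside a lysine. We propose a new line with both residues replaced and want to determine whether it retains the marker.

We will replace both residues as proposed. Changing only the arginine before the cut is the safer default in a native protein, where losing the neighbor too can impair function and make the animal resemble a knockout. This pair lies in a synthetic spacer, within a marker that the mouse does not need, so no native function is at stake. We will compare the ratio of cleaved to intact marker in the old and new lines on one blot, then measure membrane fluorescence with identical settings, treating each mouse as one replicate.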